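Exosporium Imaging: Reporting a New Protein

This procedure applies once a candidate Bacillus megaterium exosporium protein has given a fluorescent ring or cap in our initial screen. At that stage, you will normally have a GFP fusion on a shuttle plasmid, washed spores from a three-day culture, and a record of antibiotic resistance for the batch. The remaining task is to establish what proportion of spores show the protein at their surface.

1. Integrate the fusion in single copy at a neutral locus, retaining native expression signals. Plasmids can leave numerous spores unlabeled even when over 99% are resistant.
2. Allow longer exposures, because integrants are dimmer, although typically more than 90% fluoresce.
3. Choose a few hundred spores in brightfield, so that dark ones are included, and score them against an untagged strain.
4. Report fluorescent spores divided by spores chosen, since resistance cannot predict this ratio.
5. Repeat with independent preparations, because the size and cause of the plasmid effect remain unestablished.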